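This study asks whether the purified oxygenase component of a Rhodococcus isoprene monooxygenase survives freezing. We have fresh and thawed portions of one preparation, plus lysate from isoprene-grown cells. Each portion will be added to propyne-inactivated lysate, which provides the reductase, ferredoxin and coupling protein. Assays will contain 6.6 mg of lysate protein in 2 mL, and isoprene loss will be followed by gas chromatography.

Each portion will be tested at 0.165, 0.33, 0.66 and 1.32 mg per vial, bracketing a starting ratio of 0.1 mg oxygenase per mg of lysate protein. A single generous dose could make both portions look dead, because surplus oxygenase can lower the total rate, probably by tying up scarce partners. Even 1.65 mg per vial may be too much. The starting ratio rests on little evidence, so the series will establish our working range.

Controls will be buffer, inactivated lysate alone, and mock-treated lysate with and without 1.32 mg of each portion. Slower uptake in the supplemented mock will indicate inhibition by the preparation.

Apparent specific activity will be (rate with oxygenase − inactivated lysate rate) / mg added. We will compare portions in the same lysate batch, using only doses where the net rate rises proportionally.

If the thawed portion restores nothing, we will retest it at lower doses or with equimolar purified ferredoxin and coupling protein. We will then check its iron content and γ subunit before concluding that freezing inactivated it.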